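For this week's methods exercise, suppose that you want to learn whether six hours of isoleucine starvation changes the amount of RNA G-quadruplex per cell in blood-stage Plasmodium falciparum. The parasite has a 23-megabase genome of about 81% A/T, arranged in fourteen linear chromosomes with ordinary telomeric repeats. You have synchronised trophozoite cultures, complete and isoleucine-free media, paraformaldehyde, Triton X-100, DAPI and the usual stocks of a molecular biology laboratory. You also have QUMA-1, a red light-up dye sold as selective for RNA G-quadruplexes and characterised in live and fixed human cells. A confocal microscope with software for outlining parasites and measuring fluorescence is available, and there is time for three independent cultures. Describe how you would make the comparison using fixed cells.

The tempting approach is to fix, stain and compare red fluorescence per parasite, so let's ask what else could light up. I know QUMA-1 as a flat, cationic dye that brightens when binding restricts its motion. Its selectivity was established in human cells, whereas here it meets extremely A/T-rich DNA, whose narrow minor grooves suit many such molecules. Fourteen chromosomes supply only twenty-eight telomeres, so I doubt telomeric quadruplexes would dominate. Weak binding across millions of A/T-rich sites worries me more, although I can't say that it occurs.

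Would that background cancel between treatments? Probably not. Isoleucine starvation is known to slow this parasite's development, while fed trophozoites will be starting to replicate their DNA. Six hours could therefore produce a convincing red difference that merely reflects genome copies.

You might suggest using DAPI to exclude the nucleus or normalize the signal. But DAPI itself occupies A/T minor grooves, so it could displace QUMA-1 by varying amounts and disguise the problem. Dividing by DNA content would also change your question, which concerns amount per cell.

Hemozoin can disturb the optics, but it is visible and localized, so it seems a lesser threat. Fixation and dye binding may alter folding, which means we are measuring stainable quadruplex, but identical handling makes that tolerable.

So I'd split each of the three cultures into complete and isoleucine-free medium, with identical washes, then fix at six hours and permeabilize with Triton. Before trusting the comparison, I'd treat aliquots from both conditions with DNase, RNase A plus T1, or matching buffer alone. I'd stain these with QUMA-1 without DAPI, outlining parasites in transmitted light, and keep DAPI for sister aliquots to confirm DNA removal and show developmental stage.

If the signal survives DNase and largely disappears with RNase, compare integrated fluorescence per parasite, with cultures as replicates. If DNase removes a substantial share, compare only the RNase-sensitive signal remaining in DNase-treated cells. If little remains, I would conclude that this dye cannot answer your question in Plasmodium.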